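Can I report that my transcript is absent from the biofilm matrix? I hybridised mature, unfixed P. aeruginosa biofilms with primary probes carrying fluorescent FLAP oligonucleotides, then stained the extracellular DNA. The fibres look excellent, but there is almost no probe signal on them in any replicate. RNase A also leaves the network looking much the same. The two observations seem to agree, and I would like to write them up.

Not yet, because you would see both if the RNA were there but bound to the fibre DNA. That association excludes probes, and the likely RNA:DNA hybrids also resist RNase A. Repeat the experiment with the fibres partly digested.

1. Start with gently rinsed static biofilms, three to five days old, as younger fibres may lack detectable transcript. Do not fix or permeabilise them.
2. Prepare RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in CaCl2-supplemented 100 mM Tris (pH 7.5) with 25 mM MgCl2. Treat parallel samples at 37°C for 30 minutes. This is the decisive step.
3. Rinse once using nuclease-free water.
4. Allow 15 minutes at 22°C in freshly made 40% formamide in 1× SSC.
5. Hybridise overnight at 37°C in 100 µL of mix containing your pre-annealed probes, sealed and protected from light.
6. Wash carefully and counterstain for 15 minutes in 2 µM TOTO-1. Scale the display to the fibres, ignoring bright dead cells.

Threshold the images and divide probe intensity on extracellular DNA by total probe intensity to obtain the Manders coefficient. Read it alongside brightness and fibre continuity, and adopt the weakest treatment that reveals clear signal on connected fibres. Usually that means 0.05–0.1 mg/mL. Going higher costs you the structure, which you can judge against the untreated sample.

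Run knockout, scrambled and FLAP-only controls at the chosen dose, since shielded fibres are blank anyway. Add sense-strand probes to test for DNA binding, and ssrA, which should label cells and spare fibres. Be wary of using DNase I followed by RNase H as proof, because that combination can dissolve the fibres themselves.

This approach is established for only a handful of transcripts in one laboratory strain, so include lasB as a positive comparison. If lasB appears and yours does not, report yours as undetected under those digestion conditions.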